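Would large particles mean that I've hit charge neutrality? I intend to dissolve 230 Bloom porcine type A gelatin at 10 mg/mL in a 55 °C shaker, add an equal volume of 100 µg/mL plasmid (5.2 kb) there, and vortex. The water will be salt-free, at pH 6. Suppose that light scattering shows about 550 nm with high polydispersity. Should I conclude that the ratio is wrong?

Best answer: Your complexes will form under the conditions used to dissolve one component. Since heat changes a chain's shape, and shape can affect packing, poor particles would have a second explanation besides composition.

Near-neutral complexes do aggregate. But at your 100:1 ratio, mixing at 55 °C is enough to give that size and spread, possibly because the gelatin has no helices left. You might discard a usable ratio and carry the real fault into the next attempt.

Dissolve the gelatin hot, then equilibrate it and the plasmid at 37 °C before combining them and vortexing for a minute. Expect roughly half the diameter and better uniformity. To locate neutrality, measure zeta potential across 20:1 to 100:1, cooling the gelatin to 37 °C before every addition of DNA.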